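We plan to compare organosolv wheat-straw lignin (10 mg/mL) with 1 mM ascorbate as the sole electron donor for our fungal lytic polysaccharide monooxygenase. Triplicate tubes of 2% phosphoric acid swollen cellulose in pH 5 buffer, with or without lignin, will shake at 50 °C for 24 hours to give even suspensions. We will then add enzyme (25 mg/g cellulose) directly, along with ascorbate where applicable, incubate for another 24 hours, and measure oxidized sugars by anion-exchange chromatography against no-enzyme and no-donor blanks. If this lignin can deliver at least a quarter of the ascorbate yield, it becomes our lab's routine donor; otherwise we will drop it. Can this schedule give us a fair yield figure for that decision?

The yield depends on electrons passing from donor to enzyme copper, followed by reaction with peroxide or oxygen to cleave cellulose. A fair comparison requires each donor to have its normal reducing capacity when the enzyme arrives.

The cellulose concentration is 20 mg/mL, so the enzyme is at 0.5 mg/mL, or roughly 20 µM. Lignin may adsorb some of it, but that would also happen in routine use and properly counts against the donor. The blanks cover lignin-derived chromatographic peaks and donor-independent activity.

The two donors have different histories, however. Ascorbate enters fresh, whereas lignin first spends 24 hours shaking with air at 50 °C. During that time its electrons can pass to oxygen without producing any enzymatically oxidized sugar. At a typical 1 to 3 mmol of phenolic groups per gram, the lignin supplies 10 to 30 mM, which looks like an ample reserve, and pH 5 slows oxidation. Yet only a small fraction of those groups is likely to reduce the copper readily, and that fraction is also the most vulnerable to air. The total therefore cannot rule out substantial depletion.

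The lost electrons also form hydrogen peroxide, which may accumulate while no enzyme is present to consume it. Conversion of just 1% of those groups could give on the order of 100 µM, several times the enzyme concentration. Whatever survives would meet the enzyme all at once. A modest dose could accelerate cleavage, while a larger one could damage the active site and end turnover early. Neither blank corrects for this, since one lacks enzyme and the other lacks lignin.

The schedule thus measures aged lignin plus its accumulated products against fresh ascorbate. Laboratories differ on whether such aging lowers the yield, and the size of any bias here is unknown, but it could move a useful donor below the one-quarter cutoff, so the figure would not be a safe basis for the decision.

The cellulose should be shaken alone for the first 24 hours. Lignin, briefly dispersed just before use, or fresh ascorbate should then be added together with the enzyme, with the remaining incubation and blanks unchanged.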